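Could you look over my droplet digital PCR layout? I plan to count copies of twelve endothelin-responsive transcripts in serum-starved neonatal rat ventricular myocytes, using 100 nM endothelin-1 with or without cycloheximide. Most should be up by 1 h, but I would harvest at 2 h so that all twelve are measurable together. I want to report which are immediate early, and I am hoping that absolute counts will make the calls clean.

Add a 1 h harvest. In your system, some transcripts lose 20–80% of their induction to cycloheximide at that time, yet show no clear loss an hour later. Precise counting cannot recover a difference that has gone by the time you lyse the cells.

1. At each time, collect untreated, endothelin-only, drug-only and combined wells. Three independent preparations give you 24 samples.
2. Give 20 μM cycloheximide 10 minutes ahead of endothelin-1.
3. Assign a target as immediate early if the drug by itself induces it over twofold more strongly than endothelin-1 does.
4. For the others, use normalized counts to calculate percent inhibition wherever the target is induced: 100 × (endothelin-only − combined)/(endothelin-only − untreated).

As working cutoffs, 20–80% means probable second phase, and over 80% with no drug-only effect means second phase. Keep the 2 h wells for targets that rise only then. Among the targets from step 4, report as immediate early only those that stay under 20% from their first rise onward.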